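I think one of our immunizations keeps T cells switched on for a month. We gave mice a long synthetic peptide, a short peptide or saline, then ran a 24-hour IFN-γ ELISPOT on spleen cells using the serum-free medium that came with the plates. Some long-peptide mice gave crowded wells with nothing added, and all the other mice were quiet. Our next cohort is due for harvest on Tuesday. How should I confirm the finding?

Make Tuesday's experiment a comparison of two media. Your "nothing added" wells contain proprietary ingredients, possibly proteins, which can stimulate cells from just some animals in one group. An identical repeat would reproduce that artifact too.

Divide each spleen, from all three groups, between the supplied medium and base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and routine amounts of pyruvate and penicillin-streptomycin. Splenocytes manage a 24-hour assay without serum, albumin or replacements, so add none. Suspend cells and dilute peptides in their respective media. Seed 400,000 cells per well with matching peptide, irrelevant peptide or neither, using 20 µg/mL, and freeze the leftovers.

For each mouse, examine background alongside matching-peptide minus no-peptide counts. Should RPMI alone eliminate the background while retaining that difference, report a medium effect and adopt RPMI for everyone. Should it eliminate both, check viability and a positive control. Background that survives in both media strengthens your idea without proving it. Few observations underlie this warning, and no ingredient has been identified, so your own comparison matters.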